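Can a normal result conceal real damage? In mice that sicken days after a dose, heart-injury proteins can rise in the blood and return to baseline before any symptoms, probably because leakage wanes and they clear quickly.

In fly larvae, blocking the gut's fat export fills it with droplets within hours. A day later they have largely gone, possibly because uptake fails as well. Each effect is over before a late observer arrives.

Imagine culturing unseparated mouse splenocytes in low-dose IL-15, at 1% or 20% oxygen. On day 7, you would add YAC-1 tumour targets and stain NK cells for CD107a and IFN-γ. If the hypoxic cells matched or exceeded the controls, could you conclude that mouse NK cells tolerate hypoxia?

This design also looks only at the end, after an early difference has had time to disappear.

- Early NK suppression would match the protein peak or the droplets.
- Declining controls would match clearance or failing uptake.
- "Tolerance" would be the false all-clear.

You could not conclude it. In human PBMCs, both responses are suppressed on day 3, but by day 7 degranulation equalises and IFN-γ reverses, the latter probably because controls divide and lose output. Killing stays impaired. Mouse cells may differ, so test the suspicion: harvest on days 3 and 7, track divisions with a dye, and plot each arm separately. A falling control should reveal the drift. Count dead targets before claiming that killing is spared.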